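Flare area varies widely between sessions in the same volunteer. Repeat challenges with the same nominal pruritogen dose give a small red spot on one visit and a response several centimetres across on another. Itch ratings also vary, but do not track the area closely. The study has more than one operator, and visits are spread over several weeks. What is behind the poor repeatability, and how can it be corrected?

The likeliest cause is inconsistent delivery, especially depth, which often differs between operators. Flare depends on how much pruritogen reaches the mechano-insensitive C-fibres in the skin, so a subcutaneous or leaking injection can leave only a small spot. Itch can arise without those fibres, so its mismatch with flare is not itself a fault.

These are the things to correct, in order of likelihood:

- Delivery should use a fixed volume, needle and technique. For injections, go in bevel up at 5 to 15 degrees, record the bleb diameter, and repeat elsewhere if it leaks or no bleb forms. For pricks or spicules, fix the force or count. If you use cowhage, check that everyone uses the same route, since spicules cause little flare but injected extract can cause a wide one, probably by reaching deeper endings.
- Measurement may differ, because flare changes quickly and its edge is subjective. Image at fixed times, such as 2, 5 and 10 minutes, with a scale and constant lighting, and have one blinded reader apply one threshold.
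- Skin responsiveness varies with temperature and position. Allow 20 minutes of rest at 22 to 24 °C, book the same time of day, and use mapped sites at least 5 cm apart, avoiding recently challenged spots.
- The solution may lose potency, particularly if it is a peptide or protease. Use single-use aliquots from one batch.
- Medication can suppress flare, so ask at every visit about antihistamines, sleep aids, tricyclics and topical steroids.

The quickest check is to plot existing areas by operator, date and solution age. Then have each operator give duplicate challenges to four to six volunteers in one sitting, and score the images blind. Differences between operators implicate technique, scattered duplicates suggest delivery or site, and good agreement points to something changing between visits. A standard histamine prick at each visit helps too, since a steady histamine response beside a variable test response clears the volunteer's skin.

If repeatability stays poor, assign one operator per volunteer, average duplicate sites and make the key comparisons within a session. For histamine, iontophoresis removes much of the dependence on the operator.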